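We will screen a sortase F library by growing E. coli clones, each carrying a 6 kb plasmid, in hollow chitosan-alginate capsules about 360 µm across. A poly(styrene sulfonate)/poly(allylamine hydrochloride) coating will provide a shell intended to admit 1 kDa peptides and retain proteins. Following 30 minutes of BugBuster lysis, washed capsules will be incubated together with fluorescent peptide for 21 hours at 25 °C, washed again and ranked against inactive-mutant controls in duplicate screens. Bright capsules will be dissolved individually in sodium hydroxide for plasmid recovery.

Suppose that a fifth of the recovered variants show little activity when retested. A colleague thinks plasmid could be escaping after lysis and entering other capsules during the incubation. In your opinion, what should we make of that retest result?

I start with size. A 6 kb plasmid is about 4 MDa and roughly a hundred nanometres or more across, so a shell that retains proteins should hold it easily. Chitosan and poly(allylamine) also bind DNA, further hindering its travel. Could BugBuster open the shell? Its mild detergents should not dismantle an electrostatic multilayer, and holes that passed plasmid would also release enzyme and labelled protein, tending to make those capsules dim.

A few capsules might burst, and their DNA could stick to the cationic coating of others without entering. Sodium hydroxide would then release it along with the resident DNA. But each bright capsule holds a whole colony's plasmids, while escaped DNA would be washed, diluted and shared among many capsules. To explain a fifth of recoveries, it would have to rival the resident supply, which seems very unlikely.

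I then ask what else makes a capsule bright. The charged polymers and cell debris can bind fluorescent peptide, and larger colonies supply more enzyme and more binding material. Inactive controls establish typical background, but selecting the brightest capsules enriches unusual ones. A 21-hour incubation also lets a weak enzyme accumulate considerable signal. Modest variation of this kind could readily produce some disappointing hits.

Finally, I consider capsules founded by two cells, where an inactive passenger accompanies an active clone. At an illustrative loading of 0.3 cells per capsule, about 14% of occupied capsules have multiple founders, so this could contribute appreciably.

I would read the retest as an ordinary false-positive fraction in a working screen, with about 80% confirmed, and as no evidence for plasmid exchange. I would keep the shared incubation, normalise brightness to colony size and retest several transformants from each failed capsule. Finding active siblings would point to mixed founders, in which case I would lower the loading.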